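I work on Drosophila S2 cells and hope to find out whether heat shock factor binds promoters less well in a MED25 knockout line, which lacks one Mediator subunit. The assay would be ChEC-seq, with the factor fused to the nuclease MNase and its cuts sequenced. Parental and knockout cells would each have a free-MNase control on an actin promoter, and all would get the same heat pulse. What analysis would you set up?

Begin with the controls. In budding yeast, removing the Mediator subunit Med16 increases signal from free MNase on the MED8 promoter. Whether your fly construct responds similarly is an open question, but if it does, dividing by it could make intact binding look weakened.

Scale the control libraries to counts per million and compare the two lines in the promoter windows you intend to score. Blot for the fusion in both lines too. If its abundance differs, try rapid MED25 depletion, confirming that fusion and control then stay level.

Should only the control differ beyond replicate scatter, the first thing to try is a second score within each library: log2(U/T), where U covers 500 bp upstream of the transcription start and T covers 500 bp centered on the transcription end. Your factor must avoid gene ends, and the knockout must not selectively change their accessibility. Free MNase should score low and alike in both lines, with the parental fusion clearly higher. Then report changes shared with fusion/control.

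If control and fusion are both steady, divide as usual.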